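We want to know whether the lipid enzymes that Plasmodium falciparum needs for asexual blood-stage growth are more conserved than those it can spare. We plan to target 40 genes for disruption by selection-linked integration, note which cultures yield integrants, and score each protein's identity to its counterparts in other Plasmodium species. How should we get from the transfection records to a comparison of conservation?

First, put every gene without integrants into a third group, undetermined, and keep it out of the essential group.

The reason follows from how an empty culture arises. Let e be the fraction of genes that are essential, and f the chance that disruption fails for a dispensable gene. If essential genes always fail, their share of the failures is e / [e + (1 − e)f].

For putative phospholipases in 3D7, f is very roughly one in six. Suppose e is one in ten. Then only about 40% of the failures are essential, and their mean conservation mostly describes dispensable genes. Your enzymes may have a different f, so estimate it from known dispensable targets.

Build the groups from verified knockouts. A gene is dispensable if parasites grow with it truncated before the functional region and no wild-type locus remaining. For failures with no verified knockout elsewhere, excise that region with DiCre, confirm excision and any detectable protein's loss, and follow four cycles against uninduced controls. A gene joins the essential group only if proliferation stops.

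Compare conservation between the two verified groups, and state how many genes remain undetermined.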